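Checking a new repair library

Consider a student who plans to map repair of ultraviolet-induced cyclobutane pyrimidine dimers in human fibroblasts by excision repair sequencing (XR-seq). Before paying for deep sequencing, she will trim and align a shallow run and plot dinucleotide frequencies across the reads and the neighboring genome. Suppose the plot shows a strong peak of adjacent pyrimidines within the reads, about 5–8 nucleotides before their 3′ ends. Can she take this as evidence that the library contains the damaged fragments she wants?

She can. A sequence pattern near a read end should be interpreted according to which side of that end it occupies.

The pattern that calls for suspicion lies outside the read. In human dimer libraries made with the usual XR-seq adapter, short reads are followed in the genome by the first three bases of the 3′ adapter far more often than chance allows. The likely explanation is that PCR mispriming makes those insert bases look like adapter, so that they are trimmed off. For this reason, anyone analyzing 3′ incision positions or motifs first discards reads with a matching flank.

The student's peak lies within the sequenced fragment. Dimers form between adjacent pyrimidines, and in human excised fragments the dimer sits about 5–8 nucleotides from the 3′ end. Both the composition and the position are therefore those expected of the lesion. Her quality check proceeds in the ordinary way.

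1. Trim the adapter, align the reads and retain those that map uniquely.
2. Write each sequence in the read's own 5′-to-3′ direction, taking the reverse complement of the reference for minus-strand alignments. Otherwise, pyrimidines on that strand would be counted as purines.
3. Group the reads by length, and number the positions backward from the 3′ end so that fragments of different sizes can be compared.
4. At each position, divide the number of reads carrying two adjacent pyrimidines by the number of reads in the group.
5. Plot these fractions, mark the read boundary, and confirm that the peak falls inside it at the expected distance.

Nothing in this procedure assigns an exact cut site or attributes a base preference to a nuclease, so it needs no additional filtering. With the peak where it is, she should record it as the dimer signal and continue toward the full sequencing run.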